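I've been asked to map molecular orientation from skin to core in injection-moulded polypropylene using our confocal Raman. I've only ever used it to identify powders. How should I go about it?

Cut a cross-section and run polarised Raman line scans across it. Focusing down from the moulded surface is unreliable because polypropylene scatters and scrambles the polarisation.

1. Check that you have an analyser and a way to rotate the polarisation or sample. Rotating the sample is simplest because it leaves the instrument's polarisation response unchanged.
2. Cut a plane containing the flow and thickness directions, noting the distance from the gate. Microtome the face, cold if possible, since sawing and polishing can reorient the surface.
3. Start with a 50x objective, 532 or 785 nm, about 5 to 10 mW and 5 to 20 seconds per point. Repeat one spot to check for damage, particularly in pigmented material.
4. Collect about 750 to 1500 cm⁻¹ with laser and analyser both parallel to the flow. Rotate the sample by 90° and repeat along the same line.
5. Use 2 to 5 µm steps through the outer few hundred microns, then 20 to 50 µm steps to the core. Measure at least three lines.
6. Fit the bands near 809 and 841 cm⁻¹, including the shoulder near 830, and plot the 809/841 area ratio against depth for both directions. The 809 band is relatively stronger with the polarisation along the chains, and taking a ratio cancels focus variations.

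Expect a large difference between the two directions in the skin and shear layer, often peaking just below the surface, and little in the core. The ratio also depends on crystallinity, so use the difference between directions as your evidence of orientation. Large spherulites make the core noisy, so average several points there.

Practise first on drawn polypropylene strapping and a relaxed, remelted piece, which give you oriented and unoriented references. A thin section between crossed polarisers will also show where to put your fine steps.

This gives a relative profile. If you need a Hermans orientation factor, calibrate against wide-angle X-ray scattering or infrared dichroism.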